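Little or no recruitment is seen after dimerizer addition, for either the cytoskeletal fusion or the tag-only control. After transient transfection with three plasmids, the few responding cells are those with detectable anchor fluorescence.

Too few cells are expressing enough anchor, by the look of it. Failure of the tag-only control points to a shared component, and the responders show that the dimerizer works where anchor is present.

1. Shift the DNA ratio towards the anchor. Start at 3:1:1 of anchor, FKBP construct and third plasmid, keeping total DNA constant, because the anchor needs to be in excess. Image after 24 to 48 hours.

2. Reduce the number of plasmids. Drop the third or replace it with a dye if it is only a marker. Alternatively, put both partners on one IRES vector with the anchor first, which favours its expression.

3. Check the anchor plasmid by transfecting it alone. If it is still dim or mislocalized, sequence it and make a fresh endotoxin-free prep, or move it to a stronger promoter.

Optimize with the tag-only control, choosing cells with bright, correctly localized anchor and modest FKBP signal before adding dimerizer. Most should respond within a few minutes. If they respond only weakly, try a fresh dimerizer aliquot. Once the control works, return to the cytoskeletal fusion, which may be slower because it must first leave its binding sites.

If co-expression remains patchy, make a stable anchor line, sort for high expression and transfect the fusion into that.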